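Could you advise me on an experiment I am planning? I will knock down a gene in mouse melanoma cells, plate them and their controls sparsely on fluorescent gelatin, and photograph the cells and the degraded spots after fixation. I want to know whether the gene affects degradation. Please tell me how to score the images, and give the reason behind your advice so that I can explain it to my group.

Count spots beneath cells and away from cells separately. Report the percentage of cells degrading, underlying spots per degrading cell, and distant spots per cell-free area, with a cell-free coverslip as the blank.

The reason is that distant spots can change far more than underlying ones, which under-cell or pooled counts obscure. That is established in one mouse melanoma line, so check yours. Their origin is unsettled: they could reflect vesicle-borne protease or footprints of moving cells. Track cells on the same gelatin and test conditioned medium before proposing secretion. Whatever their origin, report both compartments if distant spots exceed the blank.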